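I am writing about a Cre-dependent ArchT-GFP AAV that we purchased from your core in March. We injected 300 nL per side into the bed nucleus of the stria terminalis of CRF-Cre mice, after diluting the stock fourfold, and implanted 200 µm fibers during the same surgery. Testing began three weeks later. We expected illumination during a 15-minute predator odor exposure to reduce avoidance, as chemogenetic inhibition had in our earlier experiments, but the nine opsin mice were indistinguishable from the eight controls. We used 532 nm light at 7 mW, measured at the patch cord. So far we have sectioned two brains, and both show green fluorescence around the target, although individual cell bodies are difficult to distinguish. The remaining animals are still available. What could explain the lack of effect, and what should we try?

The likeliest explanation is that too few CRF neurons were inhibited, through modest expression combined with marginal light. Fading inhibition over 15 minutes is the next concern. I would check the histology before using the remaining animals.

1. Expression may be low after a fourfold dilution and three weeks. However, ArchT-GFP is membrane-bound, so indistinct cell bodies are common even with good expression. Stain your sections for GFP with a nuclear counterstain, image by confocal, and compare coverage with your chemogenetic cohort. Signal that also appears in the red channel of unstained sections suggests autofluorescence. If labeling is sparse, confirm genotypes and pilot undiluted and twofold diluted virus for four to six weeks.

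2. Light may not have covered the target. Your 7 mW probably becomes 5 to 6 mW after the implant, and half that if measured before a splitter. Check that the tips sit about 0.2 to 0.5 mm above the labeled cells, and measure transmission through the recovered implants. Aim for about 8 to 10 mW per tip for short epochs.

3. Continuous illumination may have failed to sustain silencing. Archaerhodopsin inhibition can wane within a minute in some neurons, even when brief pulses work well. Reanalyze the first two or three minutes in short bins, since an early group difference would point here. Try epochs of 30 seconds or less with dark intervals and ramped offsets, treating controls identically.

If expression and placement look reasonable, retest the remaining mice with the shorter epochs, now that expression has had longer to develop. Use a new context, because prior odor exposure can alter avoidance. Recording from two or three animals through the full light schedule is the most direct test of inhibition. Failing that, perfuse about 90 minutes after the retest and compare c-Fos in labeled cells between groups.

If you need inhibition throughout the exposure, your chemogenetic approach is the safest fallback, with soma-targeted GtACR2 or eNpHR3.0 as options when timing matters. eNpHR3.0 can outlast Arch under continuous light, but this varies between preparations and may not hold for ArchT in CRF neurons, so first confirm that firing stays suppressed for all 15 minutes. Please also send us the lot number so we can check its titer against your dilution.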